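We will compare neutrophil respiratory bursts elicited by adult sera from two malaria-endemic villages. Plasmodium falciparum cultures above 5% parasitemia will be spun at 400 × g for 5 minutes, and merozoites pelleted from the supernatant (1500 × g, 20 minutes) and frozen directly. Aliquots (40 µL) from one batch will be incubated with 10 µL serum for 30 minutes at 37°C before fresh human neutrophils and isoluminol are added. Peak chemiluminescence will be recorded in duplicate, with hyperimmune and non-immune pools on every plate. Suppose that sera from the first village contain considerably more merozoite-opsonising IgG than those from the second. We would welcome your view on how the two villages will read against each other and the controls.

This assay turns antibody bound to merozoites into light. IgG, particularly IgG1 and IgG3, coats the parasites during the 30-minute incubation and then cross-links Fcγ receptors on the neutrophils, activating NADPH oxidase. Isoluminol stays largely outside the cells and reports the oxidants they release. More opsonising IgG should therefore give a higher peak, up to the point of saturation.

The feature most worth weighing is the crude merozoite preparation. Differential centrifugation will carry over some haemozoin and red cell membrane, and direct freezing will damage some merozoites. This would matter if it destroyed the antigens or stimulated neutrophils enough to swamp the antibody-dependent response. However, the merozoites do not need to be alive or invasive, and their surface antigens remain available for binding after a thaw. Every well also receives the same batch, so stimulation by debris is a shared background, measured by the non-immune pool. It could narrow the fold difference somewhat, but it is unlikely to hide a considerable difference in antibody and gives no reason for the order to reverse.

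Serum makes up 20% of the opsonisation mixture, which is ample for coating. The strongest sera may bunch near the top of the range, and individuals will vary enough for the two distributions to overlap. Expressing each duplicate mean relative to the hyperimmune pool on its plate will take out much of the variation between neutrophil preparations.

The first village should give clearly higher peak chemiluminescence on average than the second, although not necessarily in proportion to the IgG difference. The expected order is the hyperimmune pool at or near the top, then the first village, whose best sera may match or exceed that pool, then the second village, with the non-immune pool lowest.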